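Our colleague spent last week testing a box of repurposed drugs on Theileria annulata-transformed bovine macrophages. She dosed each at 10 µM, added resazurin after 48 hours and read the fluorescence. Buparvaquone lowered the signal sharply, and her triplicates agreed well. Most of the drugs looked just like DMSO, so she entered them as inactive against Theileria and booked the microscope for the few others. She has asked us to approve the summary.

The "inactive" entries should read "no effect on host growth; antiparasitic activity not determined." Resazurin mainly reports macrophage metabolism, and these cells can multiply normally for days after a drug has cut their parasite load about as far as buparvaquone would. Her good triplicates and working control cannot exclude such a drug.

The most important change is to take the whole box to the microscope. She should repeat the treatment beside DMSO and 50 ng/mL buparvaquone, then stain with DAPI and an antibody to H3K18me1, which marks parasite nuclei. In each of three experiments, she should record host numbers and count the parasite nuclei in at least 50 cells per condition. Simply scoring cells as infected would overlook smaller schizonts.

Reduction is 1 − (treated nuclei per cell / DMSO nuclei per cell). A drop beyond control variation, say three standard deviations, is a hit even if the macrophages thrive. Where macrophages are lost too, she needs a toxicity test on uninfected cells. Hits then need confirming at lower doses and in a second infected line.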